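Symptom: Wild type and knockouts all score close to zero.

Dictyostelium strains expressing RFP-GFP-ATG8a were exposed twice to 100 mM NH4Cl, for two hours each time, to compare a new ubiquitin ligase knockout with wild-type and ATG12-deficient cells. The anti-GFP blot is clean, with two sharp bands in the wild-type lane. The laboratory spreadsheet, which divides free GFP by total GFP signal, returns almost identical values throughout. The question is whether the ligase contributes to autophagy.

Reporting "no defect" would mistake an uninformative score for normal autophagy, since even the ATG12 control cannot be distinguished. The spreadsheet assumes a 27 kDa product, but this reporter can yield intact RFP-GFP and no detectable free GFP. Your lower band is probably the product you need.

1. Check the uncropped 20–100 kDa image against sizes calculated from the construct and its linkers. Full-length protein should lie near 70 kDa and RFP-GFP near 54 kDa.
2. Confirm that the lower band binds anti-RFP and, where testable, lacks ATG8a.
3. Replace the formula with lower band / (lower band + upper band), using anti-GFP intensities after background subtraction.
4. Make sure ATG12-deficient cells now score below wild type. They need not reach zero. Do not skip this, because support for the pattern is limited to one construct and treatment.
5. Compare the ligase knockout with controls treated the same way, reading the result as a relative index.

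Restore free GFP to the numerator and denominator only if a band appears there and depends on autophagy.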